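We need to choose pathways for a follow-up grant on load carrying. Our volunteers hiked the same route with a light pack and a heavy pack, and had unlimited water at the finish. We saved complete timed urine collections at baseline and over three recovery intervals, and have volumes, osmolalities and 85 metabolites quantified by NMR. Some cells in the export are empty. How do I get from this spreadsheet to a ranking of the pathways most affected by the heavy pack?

Each number in your export comes from software fitting a peak in urine whose water content depends on recent drinking. Heavier packs may well mean thirstier hikers, weaker urine and more peaks sinking into noise.

The usual pipeline fills blanks with a constant, divides by osmolality and sends the hits to enrichment. If osmolality goes from 840 to 210, that makes every flat signal rise fourfold. A few such compounds in one pathway could put it at the top of your grant, so spend most of your effort on the input list.

1. Summarize osmolality by pack and interval. Review peak identities and fits in the thinnest urine, and count unquantifiable results in each group. Metabolites that fail widely should be omitted or limited to comparisons where they are measurable, however good their baselines look.

2. Find out why cells are empty. Handle real nondetects with a censored model, and retain scattered low measurements with a flag.

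3. Plot and regress log raw concentration on log osmolality. You want a slope near one. Look inside each pack and interval too, because a true rise during dilution can disguise that relationship. There is no established pass mark, so take account of standard errors and assay precision.

4. Move nearly constant, zero-slope compounds to a separate, undivided table, noting your reasons.

5. For the survivors, calculate µmol/L divided by mOsm/kg, take logs, and test the pack-by-time interaction, allowing for repeated measures.

6. Question any hit that peaks just as osmolality bottoms out. Calculate excretion as concentration times volume, and compare packs interval by interval. Some hits may lose significance.

7. Run enrichment using only the metabolites that passed screening and were tested as the background. Favor pathways that the excreted amounts also support, and report those with too few surviving members as unassessed.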